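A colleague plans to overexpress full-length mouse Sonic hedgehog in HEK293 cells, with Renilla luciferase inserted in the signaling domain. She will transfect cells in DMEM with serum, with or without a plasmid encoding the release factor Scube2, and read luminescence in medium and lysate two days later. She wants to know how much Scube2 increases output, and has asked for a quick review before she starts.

Hedgehog matures by cleaving itself in a reaction that consumes cholesterol, so a secretion reading can depend on cholesterol supply. In Drosophila S2 cells, adding cholesterol concentrate raises both cleavage and secretion of an overexpressed full-length luciferase fusion, but does not raise secretion of truncated HhN. HEK293 cells make their own cholesterol, so this plan needs a pilot before its medium is settled.

She should transfect parallel cultures and keep half in 1× cholesterol concentrate, 4 µL of a 250× stock per mL, throughout expression. She should then read the medium and blot the lysates for Renilla, since luminescence alone cannot distinguish precursor from mature protein. The processed fraction is the processed band divided by the sum of the processed and precursor bands.

If the supplement raises that fraction or the secreted signal and the cells stay healthy, she should use it throughout the main experiment, at one dose for wells with and without Scube2. If neither improves, she should proceed in her usual medium.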